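Anyone who sees a cross-linked protein complex split on a native gel would assume that the batch is ruined. Yet it can be whole in solution. Possibly the cross-linker weakens a contact without bridging it, and electrophoresis pulls the halves apart. A separation can break what it is meant to display.

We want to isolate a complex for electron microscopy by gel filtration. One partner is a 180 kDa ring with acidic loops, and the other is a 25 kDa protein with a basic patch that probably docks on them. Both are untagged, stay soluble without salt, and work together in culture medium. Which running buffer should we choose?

Here too, a reversible contact must outlast a separation, during which departing partners are carried beyond reach. The column replaces the gel, and salt does the weakening by screening charges. An ordinary buffer could leave us imaging empty rings.

Despite working in medium, such a complex may survive at 5 mM NaCl and largely dissociate at 10 mM, so the customary 50 mM is no safe start. These limits rest on one protein pair.

1. Dialyze both proteins into 20 mM HEPES, 5 mM NaCl, pH 7.2, and run the column in it.
2. Mix with a twofold molar excess of the smaller partner, leave five minutes on ice, and check for precipitate.
3. Select fractions by co-elution on SDS-PAGE, against each protein alone. Accept that free basic protein may stick to the resin.
4. Since low salt encourages nonspecific binding, confirm the complex by native mass spectrometry near 5 mM ammonium acetate.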